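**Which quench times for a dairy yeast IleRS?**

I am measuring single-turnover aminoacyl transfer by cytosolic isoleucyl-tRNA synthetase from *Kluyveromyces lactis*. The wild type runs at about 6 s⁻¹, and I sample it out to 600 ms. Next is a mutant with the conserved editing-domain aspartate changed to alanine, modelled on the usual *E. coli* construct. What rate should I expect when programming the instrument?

**Best answer:** Expecting 6 s⁻¹ could end your time course well before the plateau. This substitution can slow synthesis severalfold despite its distance from the synthetic site, and unchanged transfer in *E. coli* does not reliably carry over. Direct evidence for slower transfer covers just one orthologue, so allow for roughly 1.2 to 6 s⁻¹ and check.

Quench at 0.35 s and 5 s, subtract background, and divide the early signal by the late one to get f. Calculate k = −ln(1 − f)/(0.35 s), then sample at 0.25, 0.5, 1, 2 and 4 times 0.693/k.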